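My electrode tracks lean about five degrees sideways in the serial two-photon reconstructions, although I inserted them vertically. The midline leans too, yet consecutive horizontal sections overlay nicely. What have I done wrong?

Probably nothing serious. If the tracks and midline lean together, your insertions were fine, and the brain may simply have sat slightly rolled in the agarose or on the slide. Sections still overlay because the whole brain was cut consistently at that angle.

The other candidate is shear, where each plane is displaced slightly sideways by stage misalignment, a stitching offset or possibly the blade pushing the block. With 50 µm sections, five degrees is only about 4 µm per section, which you would barely notice in an overlay, yet it accumulates to a few hundred microns. Check whether the lean follows the cutting direction.

To tell them apart, confirm your voxel dimensions, since incorrect z spacing distorts angles, then reslice coronally. Draw a line between matching left and right landmarks, such as the tops of the hippocampi. If it tilts too and stays perpendicular to the midline, the brain is rotated, and paired structures will appear several horizontal sections earlier on one side. If it stays level while the midline leans, the stack is sheared.

For a tilted brain, apply one rigid 3D rotation to bring the midline upright. For shear, fit a line to midline position against depth and shift each plane back by the fitted amount. Tell the facility too, as other runs may be affected. If the test is ambiguous, a full affine registration to the atlas handles both. Trace the tracks in the original images and transform the coordinates afterwards to avoid interpolation blur, and don't use the tracks to set the correction, so that you preserve any real insertion error.

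If the tracks still lean relative to the corrected midline, that remainder probably arose during surgery, from head roll or an angled manipulator. Keep it in your recording coordinates, and next time check that skull heights 2 mm either side of the midline agree within about 50 µm.

When embedding the next brain, look at it from the front and level it before the agarose sets, then glue the block down on a flat base. If you found shear, also mix in spherical fluorescent agarose beads large enough to span several sections. A sphere's cross sections share one lateral centre, so shifts in those centres give each plane's offset independently of anatomy.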